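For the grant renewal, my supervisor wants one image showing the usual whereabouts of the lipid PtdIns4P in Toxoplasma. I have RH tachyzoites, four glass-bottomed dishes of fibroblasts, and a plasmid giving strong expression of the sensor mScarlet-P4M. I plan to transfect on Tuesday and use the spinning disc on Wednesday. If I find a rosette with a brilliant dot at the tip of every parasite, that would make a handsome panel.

That panel would pass off the sensor's handiwork as normal anatomy. High P4M expression in cultured RH tachyzoites often gives rise to exactly that dot. It lies apart from the Golgi and is a pile of unusually small vesicles carrying proteins of the secretory dense granules. By Wednesday, roughly half the vacuoles with expressing parasites will have such piles, so finding the dot repeatedly would prove little.

One of my four dishes must go to antibody staining for the granule protein GRA3, a day after transfection. I'll put GRA3 in green and group vacuoles by their red signal as strong, faint or untransfected. Then I'll inspect about 50 per group for piles in green only. The untransfected group should show them in just one or two percent.

I have no ready-made number for how faint is faint enough, so the stain will have to set my limit. If piles become commoner as red increases, I'll confirm that the faint group matches untransfected parasites and shoot within that range. The renewal will get a modestly lit rosette showing the Golgi and small apical vesicles.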